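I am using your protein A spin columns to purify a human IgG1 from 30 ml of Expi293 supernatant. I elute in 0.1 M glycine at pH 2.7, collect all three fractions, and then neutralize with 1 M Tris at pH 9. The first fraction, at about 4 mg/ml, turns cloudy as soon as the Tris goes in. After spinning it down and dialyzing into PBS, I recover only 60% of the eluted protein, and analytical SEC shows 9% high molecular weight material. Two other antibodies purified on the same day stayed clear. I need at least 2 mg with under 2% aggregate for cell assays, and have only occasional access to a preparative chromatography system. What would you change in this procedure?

I'd elute directly into neutralizing buffer and keep the first fraction dilute. Most likely, this antibody partly unfolds while waiting at pH 2.7, then aggregates when concentrated protein meets a local excess of pH 9 Tris. Antibodies differ in acid tolerance, so the other two staying clear fits.

For the next run:

- Elute with 0.1 M glycine or 50 mM acetate at pH 3.5, allowing about a minute per fraction. Collect an extra fraction or two, then do a separate pH 3.0 elution to check what remains.
- Preload the tubes with 1 M Tris at pH 8.0 and mix immediately after each spin. Find the volume using blank elution buffer, aiming for pH 6.5 to 7.
- Add enough PBS to the first tube to keep the antibody near 1 mg/ml, and include it in that blank test.
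- Keep fractions separate until you have SEC results, then desalt or dialyze the clean ones.

If it still clouds, the next suspect is poor solubility near its isoelectric point at low salt. Split some fresh eluate, bring it to pH 5.5 or 7, each with and without 150 mM NaCl, and compare soluble recovery and SEC. If the lower pH wins, store it in 20 mM histidine, 150 mM NaCl at pH 5.5 to 6. Running SEC before and after dialysis will also show whether PBS contributes.

If aggregate stays high under all conditions, it may have formed in culture, so try harvesting earlier, around day 4 or 5.

These changes may get you below 2%, but book one preparative SEC run as a fallback. Load 4 to 5 mg on a Superdex 200 or equivalent to leave room for conservative pooling, scaling up the culture if needed. That would also rescue monomer from your current batch, since spinning and filtering won't remove soluble aggregates. Sterile filter the final pool and repeat analytical SEC after any concentration step.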